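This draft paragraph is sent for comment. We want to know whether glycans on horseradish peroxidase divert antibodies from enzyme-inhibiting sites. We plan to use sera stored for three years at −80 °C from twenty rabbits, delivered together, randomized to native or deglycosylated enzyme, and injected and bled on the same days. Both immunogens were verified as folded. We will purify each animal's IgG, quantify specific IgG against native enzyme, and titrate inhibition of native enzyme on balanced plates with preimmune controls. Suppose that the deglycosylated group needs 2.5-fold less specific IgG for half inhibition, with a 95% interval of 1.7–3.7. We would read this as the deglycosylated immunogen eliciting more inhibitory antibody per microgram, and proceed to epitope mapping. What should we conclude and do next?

The reading depends on whether anything besides the immunogen separates the groups. Three years of storage could reduce antibody activity, but the sera share the same age and conditions, and IgG is generally stable at −80 °C. Common delivery, randomization and shared injection and bleeding dates remove the obvious cohort effects. Purification removes most interfering serum components, while preimmune controls and balanced plates cover nonspecific inhibition and assay drift.

Deglycosylation can itself bring other changes. Unfolding would redirect the response, but both immunogens were verified as folded. Removing sugars may expose new protein surfaces, but antibodies that recognize only those surfaces will neither count as specific IgG nor inhibit, because both measurements use native enzyme. Altered clearance or uptake could change the size of the response, but expressing potency per microgram of specific IgG largely removes that difference. Such changes could also affect antibody affinity, which bears on the mechanism without contradicting the proposed reading.

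The denominator deserves the closest look. The plant glycans on this enzyme are known to be strongly immunogenic in rabbits, so specific IgG from the native group probably includes antibodies that bind sugar without inhibiting. Their absence would raise potency per microgram in the other group. That is no artefact, however, since a response spent partly on glycans is what the experiment set out to examine, and the stated reading concerns inhibition per microgram. It does not claim that each rabbit made a greater absolute amount of inhibitory antibody.

The interval of 1.7 to 3.7 lies well clear of no difference, and none of the alternatives examined undermines the comparison. It can be concluded with good confidence that the deglycosylated immunogen elicited specific IgG with about 2.5 times the inhibitory potency against native enzyme. This is consistent with diversion by glycans, although it does not yet distinguish a larger share of antibodies at inhibitory sites from tighter binding at those sites. Locating the responses is the appropriate next step, and epitope mapping should proceed as planned.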